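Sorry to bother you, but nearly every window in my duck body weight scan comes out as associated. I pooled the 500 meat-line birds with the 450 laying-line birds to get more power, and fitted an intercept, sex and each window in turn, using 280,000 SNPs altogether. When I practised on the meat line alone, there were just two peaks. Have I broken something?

Nothing is broken. This is almost certainly population structure: the lines differ in weight and in allele frequencies across the genome, so any window that distinguishes them looks associated.

Add line as a fixed effect, and most signals should vanish. For the final scan, also account for relatives with a genomic relationship matrix in GEMMA or GCTA, and fit hatch and age if they vary. The QQ plot should then follow the diagonal except at the tail.

Standardise weight within line if the spreads differ much. If inflation persists, scan each line separately with the mixed model and meta-analyse. Your two peaks may not strengthen, since those variants may not segregate in the layers.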